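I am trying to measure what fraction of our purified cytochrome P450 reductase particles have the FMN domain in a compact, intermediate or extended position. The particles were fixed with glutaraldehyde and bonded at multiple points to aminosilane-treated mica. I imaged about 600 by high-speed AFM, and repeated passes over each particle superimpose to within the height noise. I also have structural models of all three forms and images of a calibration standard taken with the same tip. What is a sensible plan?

Build accurate static templates first, using the tip shape estimated from your calibration images, and assign the particles by ordinary correlation matching. The tip matters because its broadening affects how extended a particle appears.

The main reason to distrust such matching would be a molecule that wobbles while being scanned. Different lines then capture different poses, and the resulting uneven border can pull the fit toward the wrong conformation. Your particles are bonded at several points and their repeated scans superimpose, so that cause is absent. You have no need to simulate pose jitter or train a network.

Proceed as follows.

1. Estimate the tip radius and half-angle from the standard, and use them to render each model at your pixel size.

2. Cover the full range of in-plane rotations and every plausible resting face, since particles may have attached in different orientations.

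3. Level the experimental images, set the mica to zero, and crop isolated particles. Use one image or one average per particle so that nothing is counted twice.

4. Slide each template over each crop and compute the Pearson correlation of the pixel heights. Take the conformation and orientation with the top score, and record the runner-up state's score too.

5. Check the procedure on simulated particles made from other plausible structures of each form, with noise like yours. If intermediate and extended particles are often confused, report them together.

6. Look at the winning fits. The FMN domain should be accounted for, and the model should rest sensibly on the surface. Set poor or ambiguous fits aside and state their number.

7. Report each fraction p with the standard error √(p(1 − p)/N), where N is the number of assigned particles.

These fractions describe the fixed, attached preparation, which may differ from the enzyme in solution.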